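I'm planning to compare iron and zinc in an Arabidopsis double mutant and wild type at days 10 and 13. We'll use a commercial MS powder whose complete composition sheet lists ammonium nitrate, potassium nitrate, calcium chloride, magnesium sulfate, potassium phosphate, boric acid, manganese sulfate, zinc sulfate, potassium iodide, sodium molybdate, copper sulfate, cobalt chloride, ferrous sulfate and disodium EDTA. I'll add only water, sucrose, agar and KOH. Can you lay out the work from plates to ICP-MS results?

The usual approach is to grow both genotypes on one premix and compare them directly. Its weakness arises when the powder contains citrate, which lowers iron in 10-day seedlings and can uncover a zinc deficit in a mutant that otherwise shows no clear one at that age. Your complete sheet has no citrate in any form, and your additions bring none, so the direct comparison is right for you.

1. Make up the powder as directed, add sucrose, adjust to pH 5.7 with KOH, add agar and autoclave. Pour the plates for both genotypes from the same batch.

2. Sterilise and stratify both seed lots alike. Sow enough for three independent replicates per genotype at each age, and intermix the plates in the growth chamber so that position does not favour either line.

3. On day 10, gather about 200 seedlings per replicate. On day 13, gather about 100. Note how many plates and seedlings go into each pool.

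4. Wash each pool in four changes of distilled water to remove adhering medium, handling the tissue with plastic forceps.

5. Dry the pools at 75°C for three days and record their masses.

6. Digest the tissue and measure iron and zinc by ICP-MS, with your facility's normal blanks and standards.

7. Divide the metal in each pool by dry mass to get concentration, and by the number of plates to get total per plate. Present these separately, as a difference in growth can change the total without changing the concentration.

8. Compare the genotypes at each age, with the pool as the unit of replication, and give mutant-to-wild-type ratios with confidence intervals.

Go ahead with the powder you have and name it in your methods. Report each difference with the age at which you find it, including any that appears only on day 13.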